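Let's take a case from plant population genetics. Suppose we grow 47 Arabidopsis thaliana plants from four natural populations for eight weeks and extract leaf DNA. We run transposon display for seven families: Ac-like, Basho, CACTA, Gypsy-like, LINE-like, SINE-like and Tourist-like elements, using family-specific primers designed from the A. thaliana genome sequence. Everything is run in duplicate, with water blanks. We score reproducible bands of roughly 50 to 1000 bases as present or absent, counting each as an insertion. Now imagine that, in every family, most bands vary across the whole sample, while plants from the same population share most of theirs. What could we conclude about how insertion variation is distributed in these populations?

If your conclusion proved wrong despite matching duplicates and clean blanks, the likeliest culprit would be the assumption that each band is an insertion. A primer that binds an unrelated genomic site can do so reproducibly, and water contains no template to reveal it. Such bands would behave like anonymous genetic markers and could also group plants by population.

For that to overturn your result, however, spurious products would have to make up much of the variable signal across seven different primer sets. Your primers were designed from this species' own genome, and transposon display normally uses stringent, nested amplification to favour element junctions. A few stray bands are plausible, but their dominating every family is not. Sequencing a handful per family would document the specificity.

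The other step your controls cannot see is the conversion of band length into locus identity. A restriction-site change or flanking indel can make one insertion appear as two variable bands, while different insertions can migrate together. Sequence differences between Arabidopsis accessions are roughly half a percent to one percent, so this will affect some bands and may inflate the exact proportion scored as polymorphic. It is unlikely to create the whole pattern, particularly since A. thaliana mostly self-fertilises and local populations often contain a few closely related lineages. Selfing also means that there are few heterozygotes for presence or absence scoring to conceal.

You can conclude that insertion variation is substantial in all seven families and, in this sample, lies mainly among populations, with relatively little within each. That fits selfing, founder effects and limited gene flow. An analysis of molecular variance on the band matrix would quantify the split. The pattern does not by itself demonstrate current transposition or selection, since drift acting on older insertions would produce it too.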